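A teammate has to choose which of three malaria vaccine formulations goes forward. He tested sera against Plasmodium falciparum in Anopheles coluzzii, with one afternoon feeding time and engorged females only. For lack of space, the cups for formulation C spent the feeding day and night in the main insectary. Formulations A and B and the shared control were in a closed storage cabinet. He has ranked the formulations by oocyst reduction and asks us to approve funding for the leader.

The ranking cannot support that decision yet. Mosquitoes kept dark around the meal develop more infections and more oocysts, despite matched feeding times and similar meals. Formulation C was lit while its control was dark, so expect its efficacy to be overstated. No model can untangle that here, since C never shared the control's conditions. He should retest all sera with three dark hours before feeding, foil over the meal, and about 18 hours in opaque containers before normal lighting returns. Only then should he rank them by 100 × (1 − treated/control).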